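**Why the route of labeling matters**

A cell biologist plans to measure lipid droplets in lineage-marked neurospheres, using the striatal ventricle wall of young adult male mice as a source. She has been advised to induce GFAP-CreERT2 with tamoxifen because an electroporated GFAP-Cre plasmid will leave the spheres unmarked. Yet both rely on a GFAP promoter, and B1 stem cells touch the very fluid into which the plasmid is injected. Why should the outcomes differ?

The delivery route selects which cells get the chance to express Cre. Electroporated GFAP plasmids chiefly label quiescent cells at the ventricular surface, most of which lack B1 morphology. Why the sphere-forming stem cells escape remains unexplained.

The outcome itself is clear. The electroporated population contributes a few neurons to the olfactory bulb, but in culture it gets no further than transient groups of 5-10 cells, while unmarked spheres arise in normal numbers. Nestin and even the broadly active CAG promoter do no better. With the inherited transgene, no plasmid has to enter a cell, and tamoxifen yields full-sized marked spheres. It labels GFAP-positive cells throughout the niche, so specificity for the ventricular surface is lost.

For her lipid measurements, she should gavage hGFAP-CreERT2;Rosa26-stop-Tomato mice twice with the approved tamoxifen dose in 9:1 corn oil:ethanol and dissociate the wall a week afterward. She should then grow the cells with 20 ng/ml EGF, replenish EGF and 2% B27 weekly, and measure droplets in the full-sized Tomato-positive spheres.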